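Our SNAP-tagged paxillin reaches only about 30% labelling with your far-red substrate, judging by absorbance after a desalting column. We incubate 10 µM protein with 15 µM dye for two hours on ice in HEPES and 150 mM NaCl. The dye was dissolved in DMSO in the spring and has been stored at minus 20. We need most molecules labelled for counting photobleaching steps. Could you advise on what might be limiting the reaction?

The likeliest limit is the incubation, as labelling is much slower on ice and your dye excess is small. Try 5 to 10 µM protein with a threefold excess of substrate for one to two hours at room temperature in the dark. Use pH 7.5 and add 1 mM DTT, which keeps the tag's reactive cysteine reduced. If the paxillin is fragile, label overnight at 4 °C.

Substrate is normally stable for months at minus 20, but repeated opening lets DMSO absorb water. Run a small parallel reaction with a fresh vial, and compare samples at 30, 60 and 120 minutes by in-gel fluorescence. If only fresh dye helps, replace the stock. If both plateau low, some tag is probably inactive or cleaved off, so check by Coomassie and repurify with DTT throughout.

The 30% could also be an underestimate. Correct A280 for the dye and use the extinction coefficient of the whole fusion. Silicon rhodamine dyes can be partly colourless in buffer, so for those, measure in 0.1% SDS with the matching coefficient. Intact mass spectrometry will settle any doubt.

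For step counting, aim for at least 80 to 90% and remove free dye by size exclusion. Even at 80%, only 64% of dimers carry two dyes, so include the measured efficiency in a binomial fit.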